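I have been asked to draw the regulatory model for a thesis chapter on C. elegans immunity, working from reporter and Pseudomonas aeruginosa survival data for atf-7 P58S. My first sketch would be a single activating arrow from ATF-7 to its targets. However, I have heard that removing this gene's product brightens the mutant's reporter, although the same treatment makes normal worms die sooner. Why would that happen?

The reporter recovers because P58S protein actively holds targets down, despite the allele being recessive and partly rescuable. Normal ATF-7 has two jobs. Nulls lose induction, so it activates, and they restore basal expression in pmk-1 nulls, so it also represses. The missing induction may be why removing it harms normal worms. Most likely, phosphorylation by PMK-1 flips it between jobs and P58S evades that step.

I need knockdown in both backgrounds, plus nulls with and without infection, to support the figure. I will draw both activities, label P58S a gain of function, and dash the phosphorylation switch.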